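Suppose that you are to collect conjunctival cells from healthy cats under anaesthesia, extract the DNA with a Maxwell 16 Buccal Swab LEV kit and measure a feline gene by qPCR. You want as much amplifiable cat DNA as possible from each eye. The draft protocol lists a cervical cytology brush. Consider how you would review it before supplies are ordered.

The detail to notice is the brush, whose stiffness makes it look more productive than it is.

**1. What would give more DNA here?**

A small flocked swab would, specifically the Copan FLOQSwab. On healthy, anaesthetised feline eyes it reaches the qPCR threshold about 2.5 cycles earlier on average. Each cycle is roughly a doubling, so that means five to six times more host DNA, although some cats show little or no gain.

**2. Does this show that soft devices remove more cells?**

No. The devices also differ in size and construction. The swab might gather more cells, or the brush might lose its cells in an extraction made for swabs. Neither explanation is established, and you do not need one to choose.

**3. What should the protocol say?**

It should promise better host DNA yield, leaving infection detection as an open question. Replace the brush with the flocked swab, store samples dry at −20 °C, and extract with the planned kit into 50 µL.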